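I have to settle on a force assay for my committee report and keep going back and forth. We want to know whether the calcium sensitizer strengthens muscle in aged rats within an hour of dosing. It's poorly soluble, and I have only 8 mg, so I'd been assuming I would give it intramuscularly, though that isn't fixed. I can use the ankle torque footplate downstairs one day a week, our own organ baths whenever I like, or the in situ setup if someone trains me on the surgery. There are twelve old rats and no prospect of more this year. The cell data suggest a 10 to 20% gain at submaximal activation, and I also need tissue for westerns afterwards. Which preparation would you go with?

I would use your organ baths and add the compound to the bath. Intramuscular dosing is the part to drop, because needle injury, solvent and uneven distribution could easily obscure a 10 to 20% gain. In an isolated rat EDL, two lengthwise passes of a fine needle alone can cost roughly 30% of maximal force, though the loss is less clear at submaximal frequencies. Baths also conserve compound: assuming a molecular weight near 400, 10 µM in 25 mL takes just 0.1 mg.

Take both EDLs from each rat, randomizing one to drug and the other to matched vehicle, ideally 0.1% DMSO or less. Run the solei too if you have channels, and prioritize them if the compound targets slow troponin. Old rat muscles are thick enough to develop hypoxic cores, so work at about 25°C in Krebs gassed with 95% oxygen and 5% carbon dioxide, using brief contractions a couple of minutes apart. Diaphragm strips from the same rats are a good fallback if limb muscles run down.

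Set optimal length, establish a stable baseline, and record force at roughly 10 to 150 Hz before treatment and at 30 and 60 minutes. Keep the current supramaximal. Make your primary outcome the change from baseline, relative to vehicle, at the frequency that initially gave 30 to 50% of maximum force. Track relaxation and resting tension too, since sensitizers can affect both. Then blot, weigh and snap freeze the muscles for westerns at a fixed interval after the last contraction.

Before using any old rats, establish the concentration and stability in two or three young ones, and check that the compound stays dissolved in gassed Krebs for an hour.

This design tests whether the compound directly strengthens aged muscle. If your committee needs efficacy after dosing the animal, use the footplate with systemic dosing, although 8 mg provides only about 1 mg/kg across twelve old rats. The in situ preparation preserves blood supply, but I would not learn that surgery for an irreplaceable cohort.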